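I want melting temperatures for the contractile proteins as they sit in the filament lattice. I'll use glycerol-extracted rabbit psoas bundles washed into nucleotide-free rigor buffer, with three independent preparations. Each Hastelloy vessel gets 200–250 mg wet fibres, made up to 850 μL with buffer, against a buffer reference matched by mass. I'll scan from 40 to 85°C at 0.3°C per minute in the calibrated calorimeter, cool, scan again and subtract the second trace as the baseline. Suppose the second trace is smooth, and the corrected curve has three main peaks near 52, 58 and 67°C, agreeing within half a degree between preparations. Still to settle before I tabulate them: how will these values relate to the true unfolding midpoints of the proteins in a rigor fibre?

They will be apparent transition temperatures at 0.3°C per minute, and I cannot equate them with equilibrium unfolding midpoints. They probably lie below those midpoints, by an amount this experiment does not reveal.

The smooth second trace is the reason. Nothing refolded detectably, so denaturation is irreversible, as expected when densely packed myosin and actin aggregate. If that step removes unfolded protein during the transition, it pulls unfolding forward, and the peak position depends on time spent hot as well as on stability. My scan takes over half an hour to cross ten degrees, which leaves ample time for this. Faster heating would probably move the peaks upwards, possibly by a few degrees and not equally for all three. Agreement within half a degree shows only that they are reproducible at this rate.

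I'll tabulate 52, 58 and 67°C as apparent peak temperatures, stating the buffer and heating rate. Scanning fresh samples at about 0.1 and 1°C per minute, corrected for instrument lag, will show how strongly kinetics controls each peak.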